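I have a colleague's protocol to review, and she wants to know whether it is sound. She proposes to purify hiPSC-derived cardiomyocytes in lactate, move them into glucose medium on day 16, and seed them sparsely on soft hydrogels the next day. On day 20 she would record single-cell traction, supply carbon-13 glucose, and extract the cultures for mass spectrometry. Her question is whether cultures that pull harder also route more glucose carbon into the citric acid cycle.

The detail that settles the feeding is the glucose tracer, followed by extraction on day 20. She needs cells that are using glucose, and none will be cultured beyond that day.

I would question the move out of lactate if she meant to track these isolated cells for several weeks. In that setting, glucose can yield impressive early size and force, followed by faster weakening and dropout. Since that varies between labs, I would have her try both media for the full duration. Her experiment has no later measurement to spoil, however, and withholding glucose would change the very metabolism she wants to study.

What remains is routine. The tracer medium should match the maintenance medium in glucose concentration. Pacing, labeling time and time since feeding should be the same across cultures. She needs an unlabeled control, a correction for natural isotope abundance and enough material from these sparse gels. Because each extract pools many cells, she should pair it with that culture's geometric mean force.

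I'll tell her the plan is sound and that she should restore glucose on day 16 as written.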